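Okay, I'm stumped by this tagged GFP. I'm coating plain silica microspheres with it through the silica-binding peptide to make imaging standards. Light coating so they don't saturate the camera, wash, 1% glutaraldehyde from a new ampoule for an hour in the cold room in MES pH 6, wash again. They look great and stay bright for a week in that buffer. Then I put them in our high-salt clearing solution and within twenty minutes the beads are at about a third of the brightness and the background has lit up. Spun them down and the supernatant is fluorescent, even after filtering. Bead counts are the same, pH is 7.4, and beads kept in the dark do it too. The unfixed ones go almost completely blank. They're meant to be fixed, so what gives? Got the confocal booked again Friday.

Your GFP is almost certainly being salted off. Glutaraldehyde links amines, and plain silica has none. Sparse GFP molecules rarely link to each other in cold 1% glutaraldehyde, so most are still held only by the peptide.

For Friday:

1. Get amino-silica beads, or treat yours with 2% aminopropyltriethoxysilane in 95% ethanol for two hours, wash, and cure at 80 °C for an hour.
2. Activate with 1% glutaraldehyde in PBS for an hour, then wash thoroughly.
3. Add your usual GFP dose for two hours, quench with 100 mM glycine, and wash in clearing solution until the supernatant is dark.
4. Check that brightness holds for an hour, alongside GFP-free beads, because glutaraldehyde can autofluoresce.

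Alongside, try your current beads in 3% and 10% glutaraldehyde for 90 minutes, cold. Stronger crosslinking may hold the GFP, but check for clumping, dimming and autofluorescence.

If the blanks glow, couple the GFP to carboxylated silica beads with EDC/sulfo-NHS instead.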